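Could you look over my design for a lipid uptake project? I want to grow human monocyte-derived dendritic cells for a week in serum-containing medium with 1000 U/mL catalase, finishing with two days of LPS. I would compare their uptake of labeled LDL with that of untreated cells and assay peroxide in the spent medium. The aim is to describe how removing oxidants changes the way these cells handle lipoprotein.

Expect high LDL uptake, driven partly by oxidants inside the cells. Although your spent medium will hold about a third less peroxide, the cells' own oxidant signal will be about 60% above control. Increased production is the leading explanation, with two possible stories behind it: the cells make up for peroxide lost outside, or catalase or an impurity pushes them toward a more oxidant-rich, macrophage-like identity.

Sample medium and cells from each culture, using a peroxidase assay for one and a general oxidant dye such as CellROX for the other. Keep comparisons within donors.

Cross the presence or absence of catalase with vehicle, 20 nM MitoQ and 10 µM diphenyleneiodonium from the beginning. Read uptake, CD86, oxidant signal and viability on day 7. MitoQ brings LDL uptake down, and both compounds bring CD86 up. To check the reagent, test it for endotoxin and run separate wells with inactivated enzyme or 250 U/mL glutathione peroxidase.

When signal and uptake fall together in healthy cells, attribute part of the uptake to intracellular oxidants.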